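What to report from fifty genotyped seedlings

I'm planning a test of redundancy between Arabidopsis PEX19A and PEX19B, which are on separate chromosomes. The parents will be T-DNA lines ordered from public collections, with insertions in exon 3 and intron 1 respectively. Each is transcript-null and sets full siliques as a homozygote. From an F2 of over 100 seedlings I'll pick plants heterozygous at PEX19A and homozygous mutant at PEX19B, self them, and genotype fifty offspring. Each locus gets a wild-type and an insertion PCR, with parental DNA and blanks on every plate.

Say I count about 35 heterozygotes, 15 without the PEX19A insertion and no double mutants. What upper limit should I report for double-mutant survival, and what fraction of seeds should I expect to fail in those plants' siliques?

Let's start with the cross. Selfing should give one quarter without the PEX19A insertion, half heterozygotes and one quarter double mutants. If the doubles die, we expect about 33 heterozygotes to 17 without the insertion, close to our 35 and 15. Complete transmission failure through one sex would give 25 to 25, which fits poorly.

Now, what else can the T-DNA do? A second T-DNA can epigenetically suppress an intronic insertion, restoring correctly spliced transcript. That could revive PEX19B, but substantial rescue would give us living double mutants, and we have none.

T-DNA lines also sometimes carry translocations, which leave homozygotes fertile but abort roughly half the gametes of heterozygotes. That wouldn't selectively remove our doubles, although it could raise total silique losses to around 60%. Only a minority of lines are affected, and full siliques on the F1 plants would rule it out.

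Then there's the growth medium. Peroxisome-defective seedlings often need sucrose to establish, so weak doubles could be missed if we sampled only vigorous plants. We should sow on sucrose, count ungerminated seeds and define survival as reaching the genotyping stage under those conditions.

For zero in fifty, the one-sided 95% upper limit is 5.8% of surviving seedlings. That is a frequency, so we still need to convert it. If doubles survive at a rate s relative to their siblings, their share is s/(3 + s), and setting that to 0.058 gives about 0.185.

So we report that double mutants make up less than about 6% of seedlings, corresponding to at most about 19% relative survival. Embryo lethality is the likeliest reading, and we should expect about 25% of seeds to fail, above the background in siblings lacking the PEX19A insertion. Opening the siliques will confirm whether death occurs during seed development.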